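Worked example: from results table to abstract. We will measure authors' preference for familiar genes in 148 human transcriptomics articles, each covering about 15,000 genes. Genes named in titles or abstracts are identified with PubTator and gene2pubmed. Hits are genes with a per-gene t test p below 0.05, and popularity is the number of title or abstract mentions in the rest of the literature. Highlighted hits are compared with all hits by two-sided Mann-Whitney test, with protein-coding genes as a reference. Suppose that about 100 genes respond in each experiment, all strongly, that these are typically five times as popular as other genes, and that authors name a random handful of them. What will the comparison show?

My first instinct is that random naming should give no difference, but I need to check what the authors are drawing from. They choose among the roughly 100 genes that really respond, whereas my comparison group is everything with an uncorrected p below 0.05.

Testing about 14,900 unresponsive genes at that threshold gives roughly 745 false positives per article. The 100 strong responders will nearly all pass, so the list holds about 845 hits, of which only 12% are real. The false positives should have approximately ordinary popularity. The median of all hits will therefore sit only a little above background, while the highlighted genes, as a random sample of real responders, will sit at about five times background.

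Could that dilution be too small to matter? It would be if real responders made up most of the list, but here they are outnumbered about seven to one. Correlation between genes will make the false positive count vary among articles without removing that imbalance overall. Popularity is widely spread, but a handful of names from each of 148 articles gives me several hundred highlighted genes, plenty to detect a shift this large. The protein-coding reference won't warn me, either. All hits will resemble it, inviting the story that the experiments are unbiased and familiarity enters during writing.

So I expect highlighted hits to look roughly four times as popular as all hits, depending on the distributions, with a very small Mann-Whitney p value, even though the authors have no preference among the responders. The gap comes from comparing real responders with a list that is mostly noise. I would redefine hits using false discovery rate control, ideally with an effect size threshold, and compare named genes with unnamed hits of similar strength within each article. Under these assumptions, the apparent preference should then largely vanish.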